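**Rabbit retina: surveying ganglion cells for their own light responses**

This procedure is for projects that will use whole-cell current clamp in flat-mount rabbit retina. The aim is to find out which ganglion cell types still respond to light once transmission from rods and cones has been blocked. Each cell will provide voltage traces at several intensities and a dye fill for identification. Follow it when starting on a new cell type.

The natural first move is to apply L-AP4, D-AP5 and DNQX and accept whatever remains as independent of rods and cones. In mouse R-type ganglion cells, however, that mixture lets some OFF input through, causing sustained hyperpolarization and occasional offset bursts. The GluK1 antagonist ACET removes most of it. This leak is not established in rabbit, and laboratories disagree in their results, so choose the mixture as follows.

1. Record in control medium, giving 15-second steps at about 11 to 13.5 log photons/cm²/s. Long steps separate sustained signals from transients.

2. Add 100 μM L-AP4 and repeat. Removing ON input can expose OFF input even in a cell that appeared purely ON.

3. Add 30 μM D-AP5 and 40 μM DNQX and record again. Judge the block by membrane voltage, because a cell can stop spiking while still responding.

4. Compare the final five seconds of each step with baseline, using the lower voltage envelope so that spikes distort the measurement less. Inspect the period after offset as well. Hyperpolarization that is similar at all intensities suggests a leak, whereas melanopsin-like responses are slow depolarizations that grow with intensity.

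5. Repeat about ten minutes later to allow further wash-in. If healthy cells now give flat traces, adopt the three drugs and that wait for this type.

6. If a response persists, add 1 μM ACET and run the series again. Keep other cells in the three drugs for the same total time. This comparison matters most, because slow wash-in or rundown could otherwise pass for an effect of ACET.

7. Set the protocol from the outcome. If ACET leaves the response unchanged, investigate another source, such as melanopsin or coupling. If it removes a response that persists in the time controls, include 1 μM ACET for that cell type throughout the survey.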